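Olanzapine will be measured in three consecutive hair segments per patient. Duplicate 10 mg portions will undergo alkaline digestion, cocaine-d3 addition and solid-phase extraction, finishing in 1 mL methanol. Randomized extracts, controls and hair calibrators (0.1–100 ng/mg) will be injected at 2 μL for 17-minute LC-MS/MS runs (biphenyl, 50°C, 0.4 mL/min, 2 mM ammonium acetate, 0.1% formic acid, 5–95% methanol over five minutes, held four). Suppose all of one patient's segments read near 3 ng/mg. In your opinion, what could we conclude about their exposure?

Let's first ask whether the instrument could manufacture 3 ng/mg. Carryover from our highest calibrator would need to reach 3%, whereas a rough expectation with a normal needle wash is 0.1% or less. We have a small injection, a warm acidic mobile phase and four minutes at 95% methanol. With randomization, all six portions would also need to follow similarly concentrated samples, so we can dismiss that explanation.

Next, calibration by spiking works most directly in fluids such as plasma, where added and native drug behave alike. In hair, olanzapine is trapped in keratin and bound to melanin. Alkaline digestion opens that structure, but cocaine-d3 added afterwards cannot track incomplete release or digestion losses. These could bias the absolute value, although they should affect neighbouring segments similarly and cannot create a signal thirty times our lowest calibrator.

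Finally, reading segments as a calendar assumes that drug stays where it was deposited. Sweat and uneven growth blur the boundaries enough to hide short gaps, but are unlikely to spread one dose into three equal readings at this level.

We would conclude that the patient had repeated, broadly steady olanzapine exposure over the period represented, roughly three months if these are 1 cm scalp segments. That is consistent with continuing treatment. We could not infer the dose, the plasma concentration or that every tablet was taken, because incorporation varies with pigmentation and between people, and each segment averages several weeks.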